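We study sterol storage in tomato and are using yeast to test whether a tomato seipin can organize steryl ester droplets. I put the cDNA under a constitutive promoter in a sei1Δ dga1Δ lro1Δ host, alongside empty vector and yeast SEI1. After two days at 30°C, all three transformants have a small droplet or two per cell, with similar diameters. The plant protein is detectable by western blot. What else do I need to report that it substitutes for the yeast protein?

You first need conditions in which failure to substitute would be visible. Your host relies on steryl esters alone, and at 30°C it makes such scant droplets that having no seipin looks much like having a working one.

Start three independent transformants per construct at OD600 0.1 in selective synthetic medium with 2% glucose and no inositol. Shake them at 37°C for 24 hours, keeping duplicates at 30°C. One warm day builds up steryl esters, increases droplet number and brings out the seipin defect. Check that the cultures are saturated and alive, then stain with BODIPY 493/503 and size about 1,500 droplets per construct from confocal stacks.

Read the controls first. The SEI1 cells should gain droplets, and the vector cells should contain a mixture of very small and very large ones. You can claim rescue if the tomato construct shifts that distribution back toward SEI1.

I cannot say how well your protein tolerates 37°C. Repeat the blot and check its localization at that temperature before interpreting a failure.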